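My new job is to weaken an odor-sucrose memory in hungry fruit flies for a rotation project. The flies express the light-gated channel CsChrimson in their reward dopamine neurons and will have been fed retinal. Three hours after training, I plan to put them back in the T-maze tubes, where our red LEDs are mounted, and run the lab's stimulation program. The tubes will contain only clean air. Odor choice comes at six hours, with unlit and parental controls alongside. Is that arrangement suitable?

The container matters when the weakening is done by feeding. Hungry, sucrose-trained Canton-S flies lose some or all of their learned approach after sucrose alone in an odor-free agar vial, yet keep it when that sucrose comes in maze tubes. If my middle step were a sugar meal, I would move it into vials.

My middle step has no sugar in it, though. I'm driving the reward dopamine neurons directly, and artificial activation of those neurons does weaken sucrose memory in flies inside the maze. That holds whatever explains the vial's role in feeding experiments, so I have no reason to move the LEDs or add a container comparison.

I'll train as usual, hold the flies on sugar-free agar in the dark, stimulate at three hours and test at six. For each group, I'll subtract flies choosing the unrewarded odor from flies choosing the rewarded one and divide by the total. Two groups with opposite odors rewarded will be averaged for each replicate. I'm booking the maze and running it as planned.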